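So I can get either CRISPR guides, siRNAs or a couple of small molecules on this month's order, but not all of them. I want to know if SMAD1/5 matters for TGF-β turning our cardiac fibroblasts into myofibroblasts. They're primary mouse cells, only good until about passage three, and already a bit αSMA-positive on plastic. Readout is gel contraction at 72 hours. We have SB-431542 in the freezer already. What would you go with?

I'd order the siRNAs, against both Smad1 and Smad5 because they can cover for each other. They test the proteins directly and work within your passage window. Get two independent sets and a non-targeting control.

Here is how I'd run it:

- Transfect at passage one with a lipid such as RNAiMAX, using 10 to 20 nM per target and matching total siRNA in the control.
- After 48 hours, cast equal numbers of viable cells in collagen at about 1 to 1.5 mg/ml, starting around 100,000 cells per 500 µl gel in a 24-well plate.
- Give each siRNA group vehicle or 5 ng/ml TGF-β1 in 0.5 to 1% serum. Release the gels at treatment and photograph them daily, since contraction may plateau before 72 hours.
- Add 10 µM SB-431542 to control gels with and without TGF-β1. It blocks both SMAD branches downstream of TGF-β, so it shows how much contraction depends on ALK5, including at baseline.
- Blot for total SMAD1 and SMAD5 at casting and at the endpoint, aiming for at least 70% knockdown. Check that phospho-SMAD1/5 falls after 45 minutes of TGF-β1 while phospho-SMAD2 holds.

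Your main risk is that the cells are already too activated to respond much further. Keep time on plastic short, and check that TGF-β1 clearly increases contraction while you wait for the order. If it barely does, try expanding fresh cells in SB-431542, washing it out a day before stimulation.

Compare the TGF-β-induced increase within each group, using at least three independent isolations. Check αSMA and final cell number too, because fewer cells also contract less.

If knockdown stays poor, I'd switch to LDN-193189 and a second BMP receptor inhibitor such as DMH1, though these cannot separate SMAD1/5 from other receptor outputs. Alone they can leave some TGF-β-induced phospho-SMAD1/5, risking a false negative. Combine either at 1 µM with 0.125 to 0.25 µM of your SB-431542, since SMAD1/5 is more sensitive to ALK5 inhibition than SMAD2 is. These doses suit mammary lines, so titrate SB-431542 in your fibroblasts until phospho-SMAD1/5 returns to baseline while phospho-SMAD2 holds, and include gels with each drug alone.

CRISPR is the better choice only if you already have efficient Cas9 RNP electroporation working and can use the edited pool directly.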